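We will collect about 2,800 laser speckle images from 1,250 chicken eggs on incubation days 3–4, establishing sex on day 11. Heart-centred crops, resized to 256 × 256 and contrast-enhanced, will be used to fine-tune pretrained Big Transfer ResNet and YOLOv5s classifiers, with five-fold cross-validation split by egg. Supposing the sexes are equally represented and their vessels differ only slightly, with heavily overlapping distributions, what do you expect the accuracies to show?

With about two images per egg, a network could score well by recognising individual eggs if they appeared in both training and test sets. Splitting the folds by egg prevents this, so the accuracies should fairly reflect sex prediction. Given balanced sexes and heavily overlapping vessel features, I expect both classifiers to land at or a little above chance, roughly 50–60%. Pretraining and contrast enhancement cannot create separation that the images lack. With 1,250 independent eggs, the 95% sampling margin is roughly three percentage points, so a small gap between the models would mean little. An average near 60% would suggest a real but weak signal, far short of practical sexing.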